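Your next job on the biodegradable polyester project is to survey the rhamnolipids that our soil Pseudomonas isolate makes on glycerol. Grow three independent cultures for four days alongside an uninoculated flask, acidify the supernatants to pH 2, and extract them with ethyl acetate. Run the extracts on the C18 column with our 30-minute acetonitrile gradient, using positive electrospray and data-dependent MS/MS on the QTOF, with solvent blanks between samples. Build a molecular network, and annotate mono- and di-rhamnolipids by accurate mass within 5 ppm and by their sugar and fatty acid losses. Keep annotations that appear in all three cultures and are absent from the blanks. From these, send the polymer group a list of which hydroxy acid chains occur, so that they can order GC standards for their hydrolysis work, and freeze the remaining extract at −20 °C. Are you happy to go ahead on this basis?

What the polymer group needs from me is a list of chains to guide a purchase, so the question is whether this method could name the wrong ones or miss a major one. Acidifying to pH 2 protonates the rhamnolipids and should move them efficiently into ethyl acetate, and four days on glycerol is a reasonable window for production. Brief exposure to cold or room-temperature acid is unlikely to cause much hydrolysis, and it would not change chain lengths anyway.

Positive electrospray gives me some pause, because these acids are naturally suited to negative mode. However, they readily form ammonium and sodium adducts, and the sugar and fatty acid losses should identify the chains. Different adducts may split one congener across the network, and rhamnose loss in the source could make a di-rhamnolipid resemble a mono-rhamnolipid. Either would inflate a count of congeners, but neither would invent a new hydroxy acid.

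Accurate mass alone cannot distinguish a C10-C10 pair from C8-C12, but the fragment losses I am required to see should do so. I may not resolve the order of the two chains, which has no bearing on which standards to buy. Nor will I locate double bonds or assign stereochemistry, so my annotations will naturally be carbon numbers and degrees of unsaturation. Data-dependent acquisition could miss trace congeners, although I expect these mostly to reuse chains present in the abundant ones. The uninoculated flask, solvent blanks and agreement across three cultures cover medium contaminants and carryover well enough, and the frozen extract leaves any doubtful assignment open to another look.

Yes, I am happy to proceed as specified. I will grow and extract the cultures, run the survey, and send the polymer group the chains supported in all three.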